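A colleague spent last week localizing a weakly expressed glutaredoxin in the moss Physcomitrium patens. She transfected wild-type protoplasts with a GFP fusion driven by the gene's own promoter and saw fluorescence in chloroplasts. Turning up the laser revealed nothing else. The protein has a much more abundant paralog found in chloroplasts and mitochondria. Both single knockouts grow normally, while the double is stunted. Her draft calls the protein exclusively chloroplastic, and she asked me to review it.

The images support a chloroplast location, but "exclusively" goes too far. A scarce protein can be undetectable in one compartment while an abundant, redundant paralog is present, even at high laser power. The stunted double mutant suggests shared work, so mitochondria deserve a proper test.

My main request is to transfect the same native-promoter construct into the verified paralog knockout and wild type in parallel. As a second test, put a strong-promoter version into wild type. Include tagged paralog as a mitochondrial positive control, and set thresholds for each genotype from cells given only mitochondrial dye. Match settings between genotypes, expose for mitochondria, and score overlap in single optical sections. Record the fraction of positive cells per preparation.

Mitochondrial signal in both tests would support dual targeting, whereas signal after overexpression alone could be mistargeting. Check whether the knockout raises the gene's transcript, and report each location with its conditions. This approach rests on one Arabidopsis paralog pair, so confirm any new location with a second knockout allele.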